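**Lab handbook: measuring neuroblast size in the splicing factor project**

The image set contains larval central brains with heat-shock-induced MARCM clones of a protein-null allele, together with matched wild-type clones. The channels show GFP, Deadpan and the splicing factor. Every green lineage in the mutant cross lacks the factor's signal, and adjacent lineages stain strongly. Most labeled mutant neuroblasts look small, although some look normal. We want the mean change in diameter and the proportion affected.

The natural first move is to measure every green neuroblast and compare the two crosses directly. For these images, that is the right analysis.

It goes wrong when GFP is the only evidence of genotype, because central brain neuroblasts can heritably shut down tub-GAL80 and become labeled while still heterozygous. Such lineages would continue to make the splicing factor. Here every labeled lineage in the mutant cross lacks it, so genotype is already established independently of GAL4.

1. Code the files and hide the splicing factor channel. This keeps knowledge of genotype from influencing where you draw cell boundaries.

2. Locate the large Deadpan-positive neuroblast in each clone. Apply the same rules on image quality and lineage type to both crosses, so that you compare equivalent cells.

3. Measure the long and short axes in the plane where the cell is widest, and average them. A section away from the center underestimates diameter.

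4. Keep the normal-looking neuroblasts in the data. They lack the protein too, and dropping them would exaggerate the effect.

5. Decode the files and subtract the control mean from the mutant mean. Use the difference as it stands, because there are no heterozygous clones diluting it.

6. Calculate the proportion of small neuroblasts in each cross, using a rule chosen beforehand, such as falling below the fifth percentile of controls. Fixing the rule prevents the result from shaping the threshold.

7. Obtain confidence intervals by resampling whole brains, since clones from one animal share its age and nutrition.

8. Report both estimates, the numbers of clones and brains, and the staining result. Describe the unaffected cells as real variation among mutant clones. These images alone do not tell you why they stayed large.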